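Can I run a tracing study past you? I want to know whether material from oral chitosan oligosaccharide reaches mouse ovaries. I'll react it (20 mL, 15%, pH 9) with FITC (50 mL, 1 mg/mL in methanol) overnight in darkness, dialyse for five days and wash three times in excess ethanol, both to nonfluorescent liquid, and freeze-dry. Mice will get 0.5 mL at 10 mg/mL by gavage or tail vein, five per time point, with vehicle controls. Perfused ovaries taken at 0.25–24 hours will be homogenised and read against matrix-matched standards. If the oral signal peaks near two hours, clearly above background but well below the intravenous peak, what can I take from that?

The first thing to weigh is leftover dye, since a small fluorophore could be absorbed more readily than the oligosaccharide. However, you have roughly a hundredfold excess of sugar amines over FITC, favourable coupling conditions, five days of dialysis and three washes in a solvent that dissolves free dye. To account for the signal, an appreciable pool would have to resist all that washing to nonfluorescent liquid and then come loose in the mouse. That is unlikely. Reading the last wash in mildly alkaline buffer, where fluorescein is bright, would make the endpoint more secure.

The other issue is what carries the label after digestion. The thiourea linkage is reasonably stable over a few hours, but the sugar chain can be shortened, and labelled fragments will still fluoresce. That would matter greatly for a claim about intact chains, but fragments still count as material from the dose. Perfusion, vehicle controls and matrix-matched standards deal reasonably with trapped blood, autofluorescence and quenching.

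You can therefore conclude that labelled material from the oral preparation is absorbed and reaches the ovary, with the highest sampled level near two hours and a lower peak than after intravenous dosing. Report it as labelled-oligosaccharide equivalents per gram of tissue. The peak ratio is not oral bioavailability, and areas under the curves would better compare ovarian exposure. Showing that intact chains arrive would require size separation of ovarian extracts, and the homogenate cannot tell you whether the material enters follicles or behaves exactly like unlabelled oligosaccharide.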